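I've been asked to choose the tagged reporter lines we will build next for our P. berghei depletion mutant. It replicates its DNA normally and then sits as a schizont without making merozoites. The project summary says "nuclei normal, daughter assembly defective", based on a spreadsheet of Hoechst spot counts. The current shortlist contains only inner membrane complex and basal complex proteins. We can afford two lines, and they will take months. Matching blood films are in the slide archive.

The whole shortlist depends on "nuclei normal", and the spreadsheet can't establish that. It tells me that chromosome sets moved apart. They do so within an intact envelope, and the last nuclear division is tied to the segmentation this mutant never achieves. I could spend months on daughter assembly while overlooking nuclei that never split.

Before ordering anything, I'll rename the column "Hoechst foci" and count nuclear bodies on the archived films with Giemsa. I want 100 schizonts per condition from each of three experiments, at the time point used for fluorescence. Both counts go into bins of 2–5, 6–10 and above 10, with each compared against its own control. Segmented controls should give similar answers by either stain, or my scoring needs work.

If the mutant looks normal both ways, the shortlist is a reasonable bet. If it keeps its foci but rarely exceeds ten Giemsa nuclei, the final division becomes the suspect, and our first reporter should mark the nuclear envelope. That would also test whether crowding simply made me undercount on the films. Until we have seen the envelope, the summary should say only what the counts are consistent with.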